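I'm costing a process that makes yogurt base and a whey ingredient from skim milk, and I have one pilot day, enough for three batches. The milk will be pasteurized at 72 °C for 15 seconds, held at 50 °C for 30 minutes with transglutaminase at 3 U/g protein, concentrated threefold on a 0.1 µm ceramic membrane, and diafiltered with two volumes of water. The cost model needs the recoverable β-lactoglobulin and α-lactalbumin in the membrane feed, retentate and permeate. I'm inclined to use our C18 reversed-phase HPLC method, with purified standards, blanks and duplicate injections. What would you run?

Your cost model needs whey protein that is still soluble and small enough to cross the membrane, which isn't necessarily what a reversed-phase peak measures. Pasteurization at 72 °C for 15 seconds should denature only a small fraction, and casein interference is manageable with ordinary sample preparation. The less predictable step is the transglutaminase.

It strongly prefers caseins, and folded β-lactoglobulin is a poor substrate, so I expect most of that protein to remain free. I'm less sure about α-lactalbumin at 50 °C, particularly as nothing inactivates the enzyme before filtration, so exposure will run well beyond 30 minutes. Small cross-linked products could elute near the parent proteins and be counted as recoverable, making the retentate appear to hold whey that more washing would release. Purified standards and duplicate injections wouldn't reveal that, and the mass balance could still close.

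Sample handling could distort the result too. Active enzyme will travel into your sample tubes, and a reducing preparation could both expose whey proteins to it and release disulfide-bound protein that was never recoverable. Membrane fouling worries me less as a source of error, because lower transmission is a real process cost that your three streams will capture. The permeate figure should be the most trustworthy, since that protein has already crossed.

I would run all three batches as planned and keep the C18 method. As you collect each sample, bring it to pH 4.6, chill it, spin it and freeze the supernatant, recording the dilution. Also run those supernatants on a reducing SDS-PAGE gel beside one from milk taken before enzyme addition. If the monomer bands track the HPLC values, use the numbers as they stand. If they fall short, cost the process on measured permeate yield and give the retentate's apparent whey no recovery credit.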